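Is a control still untreated once it has been prepared for measurement? Bafilomycin halts the last step of cellular recycling so that turnover can be estimated. Yet it also boosts an initiating signal in fed controls, probably through reactive oxygen, which can shrink the apparent response to starvation.

A fluorescent sensor of bacterial signalling can likewise disrupt the clumps that a symbiont forms in squid, possibly because the reporter is made in excess. The mechanisms need not match, but each tool acts on its subject.

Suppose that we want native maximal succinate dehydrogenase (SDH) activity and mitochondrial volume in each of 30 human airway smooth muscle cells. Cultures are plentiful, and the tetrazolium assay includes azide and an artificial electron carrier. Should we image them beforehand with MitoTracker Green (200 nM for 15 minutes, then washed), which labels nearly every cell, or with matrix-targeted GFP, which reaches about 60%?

Either marker occupies the compartment whose performance we want, and so could reset the baseline unnoticed. It is our counterpart of the drug or sensor, with SDH as its unintended target. Only comparison with unlabelled cells can tell markers apart, and here it is the dye that understates capacity.

This loading of MitoTracker Green lowers SDH activity even with thorough washing and the carrier, while GFP makes no detectable difference. Choose GFP. Transduce for 24 hours, withdraw serum for 48, and confirm the rate against 20–30 unlabelled cells. Retain that label throughout, as it gives higher volume densities than MitoTracker.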